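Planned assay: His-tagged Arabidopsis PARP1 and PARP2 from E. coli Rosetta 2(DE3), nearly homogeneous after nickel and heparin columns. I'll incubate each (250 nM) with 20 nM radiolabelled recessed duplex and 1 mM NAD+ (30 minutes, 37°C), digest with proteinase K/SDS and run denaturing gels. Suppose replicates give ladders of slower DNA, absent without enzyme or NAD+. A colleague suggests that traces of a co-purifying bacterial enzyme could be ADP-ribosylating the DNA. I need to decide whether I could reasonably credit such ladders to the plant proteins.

Near homogeneity cannot by itself exclude a catalytic contaminant. A 1% impurity would be present at roughly 2.5 nM, enough to modify 20 nM DNA in a few turnovers, and heparin enriches nucleic acid binding proteins. The question is whether this host has an enzyme that could make the product.

Rosetta 2(DE3) is a BL21 derivative with no known poly(ADP-ribose) polymerase. The DNA-modifying transferase DarT occurs in certain other E. coli strains and adds single ADP-ribose units. KptA-type enzymes can cap a 5′ phosphate with one ADP-ribose, and NAD-dependent DNA ligase can attach one AMP, but either would give a discrete shifted band. An extended ladder implies repeated addition, which is characteristic PARP chemistry. The contaminant explanation therefore needs an unknown bacterial polymerase, while a known polymerase activated by DNA ends is present in roughly twelvefold excess over the substrate.

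The ladders could reasonably be credited to the plant PARPs. An identically purified catalytic glutamate mutant, expected to lose the ladder, would provide direct confirmation, but bacterial contamination is too unlikely to warrant withholding the attribution.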